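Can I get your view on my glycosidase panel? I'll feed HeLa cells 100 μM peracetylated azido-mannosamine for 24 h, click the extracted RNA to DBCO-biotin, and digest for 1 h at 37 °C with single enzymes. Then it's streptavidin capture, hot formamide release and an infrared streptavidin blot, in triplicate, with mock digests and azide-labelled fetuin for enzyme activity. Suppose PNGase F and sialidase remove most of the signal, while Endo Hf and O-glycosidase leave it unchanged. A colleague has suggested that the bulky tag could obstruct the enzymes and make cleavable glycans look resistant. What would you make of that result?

Your colleague's concern would matter most if nothing cut. The tag sits on sialic acid, yet sialidase, which works right beside it, removes most of the signal. PNGase F also reaches the glycan core, close to where Endo Hf cuts. Selective obstruction of Endo Hf is therefore unlikely.

Ordinary specificity explains both negatives. Endo Hf cleaves high-mannose and hybrid glycans but spares complex ones, and your label largely misses high-mannose structures. O-glycosidase cannot cleave sialylated cores, so it would leave any labelled O-glycan intact, with or without biotin. That lane cannot exclude O-glycans, although the PNGase F result limits them to a minority of the signal. Fetuin should also largely resist these two enzymes used alone, so check them with RNase B and desialylated fetuin, respectively, by a readout that doesn't need the tag.

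If the conclusion proved wrong despite good controls, I would look back to the extraction. Co-purifying glycopeptides would give the same digestion pattern, and neither mock digests nor fetuin would reveal them. Trace carryover is plausible, but it would change the identity of the carrier without changing the glycan assignment. Before claiming an RNA linkage, compare denaturing proteinase K treatment with RNase digestion loaded without cleanup.

I would read your result as showing that the label is mainly on sialylated, complex-type N-glycans in the RNA preparation. The resistance to Endo Hf and O-glycosidase is expected, and there is no need to invoke the tag or redesign the panel around it.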